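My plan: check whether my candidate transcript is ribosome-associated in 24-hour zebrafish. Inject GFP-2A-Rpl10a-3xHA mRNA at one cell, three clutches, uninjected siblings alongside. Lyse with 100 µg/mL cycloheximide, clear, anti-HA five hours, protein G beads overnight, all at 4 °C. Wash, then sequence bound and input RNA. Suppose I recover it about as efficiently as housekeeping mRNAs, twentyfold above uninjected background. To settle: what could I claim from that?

Your pull-down depends on tagged Rpl10a getting into working ribosomes, so I would first ask whether the tag could prevent that. Rpl10a sits on the surface of the large subunit and tolerates tags well, and the 2A peptide separates GFP from it, leaving little more than the small HA tag. A failure serious enough to undermine your result would also leave housekeeping mRNAs near background. Recovering them well shows that the capture works. Untagged maternal ribosomes and dilution of the injected mRNA will lower the yield, but they won't create enrichment.

Nonspecific sticking during the long incubations is another possibility. Your uninjected siblings go through the same antibody, beads and washes, though, so that route accounts for only about 5% of your signal. Cold and cycloheximide hold elongating ribosomes in place, and little new initiation should occur in a diluted lysate at 4 °C. Comparing bound RNA with input also rules out simple abundance as the explanation.

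The real limit is how far association implies translation. A single tagged ribosome can be enough to capture a transcript, including one sitting on a short upstream reading frame. Recovery similar to that of housekeeping mRNAs therefore needn't mean a similar ribosome load or protein output. That doesn't affect the question you set out to answer.

You could claim that your transcript is ribosome-associated in 24-hour zebrafish embryos, co-purifying with tagged Rpl10a about as efficiently as housekeeping mRNAs and twentyfold above uninjected controls. That is consistent with translation, averaged over the cells expressing the tag. If you later want to claim that a particular reading frame makes a protein, you would need evidence such as ribosome footprints with three-nucleotide periodicity or detection of the peptide.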